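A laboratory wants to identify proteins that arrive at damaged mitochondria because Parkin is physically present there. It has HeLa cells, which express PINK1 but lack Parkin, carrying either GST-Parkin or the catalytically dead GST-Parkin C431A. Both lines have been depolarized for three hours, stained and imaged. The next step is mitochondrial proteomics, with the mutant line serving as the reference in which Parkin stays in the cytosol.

The usual approach treats C431A as unrecruited, but that assumption fails with GST. GFP- or HA-tagged Parkin accumulates by depositing ubiquitin, which PINK1 phosphorylates into more docking sites. GST dimerizes, so each molecule bound to scarce phospho-ubiquitin probably brings a partner along, and dead Parkin accumulates without feedback. Subtracting this reference could erase the very proteins being sought.

Choose the reference by imaging first. Compare wild type and C431A with both GST and HA tags, and include GST-C431A carrying A320R, which disrupts phospho-ubiquitin binding. Score mitochondrial enrichment in over 100 cells per condition in each of three experiments, alongside vehicle controls. Expect GST-C431A to translocate, while HA-C431A and the double mutant remain largely cytosolic. If this holds, use the double mutant as the tag-matched reference. The effect is known from overexpression in one cell line, so this check matters.

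Transient partners such as E2 enzymes may still escape detection. The same multivalency can trap them as visible foci when oligomeric Ash-Parkin C431A is coexpressed with an E2 fused to tetrameric Azami-Green.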